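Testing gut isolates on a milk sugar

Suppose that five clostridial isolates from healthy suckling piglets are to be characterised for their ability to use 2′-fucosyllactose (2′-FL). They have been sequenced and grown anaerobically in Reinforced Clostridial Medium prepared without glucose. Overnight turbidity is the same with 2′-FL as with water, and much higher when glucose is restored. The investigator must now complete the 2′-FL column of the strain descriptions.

These readings describe the isolates in one broth only. A basal medium can conceal oligosaccharide use while supporting excellent growth on glucose, so the column should provisionally read "undetermined".

Inspect each genome before preparing more cultures. An intact GH95 fucosidase suggests concealment chiefly if it carries a secretion signal or the strain also encodes a complete fucosyllactose transporter.

Then repeat the test in the original broth and in yeast-Casitone medium side by side, using 1% 2′-FL for 48 hours. Each needs its own no-sugar, glucose and sterile controls, plus a known user. Compare areas under the growth curves within each medium. Even where growth is unchanged, look for substrate disappearance by thin-layer chromatography, with 2′-FL, lactose and fucose standards, and assay fermentation acids.

Enter "user", naming the medium and extent, wherever disappearance accompanies additional growth or acid. Enter "use not detected", with the conditions, if the sugar survives in both media while the known user removes it. This medium effect is known from Clostridium perfringens, and only the retest will show whether these isolates share it.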